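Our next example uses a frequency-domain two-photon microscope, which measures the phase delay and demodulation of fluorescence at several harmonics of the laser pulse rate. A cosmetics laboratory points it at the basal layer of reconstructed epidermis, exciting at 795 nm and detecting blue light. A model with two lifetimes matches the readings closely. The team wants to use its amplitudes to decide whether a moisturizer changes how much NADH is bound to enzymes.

Measuring phase doesn't tell you which molecule emitted. Basal cells hold keratin right among their mitochondria, and its blue fluorescence, lasting about 1.5 nanoseconds, passes for bound NADH in this model too. The contamination takes off near 780 nanometers, so above all, move to 720–750.

Evidence in layered tissue is thin, so test it yourself. Walk the laser from 725 to 810. Does the epidermis head toward 1.5 nanoseconds while keratin-free cells don't? Then work below that climb. Blot treated and untreated tissue for keratin, and present your free-to-bound ratios as apparent.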